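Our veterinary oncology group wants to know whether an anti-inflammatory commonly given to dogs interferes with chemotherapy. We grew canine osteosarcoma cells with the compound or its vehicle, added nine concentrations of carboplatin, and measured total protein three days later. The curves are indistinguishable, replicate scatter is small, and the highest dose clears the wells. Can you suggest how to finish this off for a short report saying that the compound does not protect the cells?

Add a five-day exposure before making that claim. At intermediate carboplatin doses, cells destined to die may still be present on day three, making protected and unprotected cultures look alike. Empty wells at the top dose say little about this, and small scatter cannot reveal a bias shared by every replicate. The evidence comes from limited work in human cancer cells, so you will need to see whether it applies to yours.

Set up matched 72-hour and 120-hour plates on at least three separate occasions. Extend the dilutions downward, choose a density that allows five days of growth, and fix a baseline plate when dosing.

Express each arm relative to its own carboplatin-free wells on that day. Divide the IC50 with compound by the IC50 with vehicle, deriving confidence limits from each experiment's log ratio.

Because the compound might slow growth, also compare GR = 2^[log(T/T0)/log(U/T0)] − 1, using the carboplatin-treated (T), carboplatin-free (U) and baseline (T0) signals. Verify any late protection with a colony assay after washout.

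If the curves still coincide, report no detectable protection at either duration.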